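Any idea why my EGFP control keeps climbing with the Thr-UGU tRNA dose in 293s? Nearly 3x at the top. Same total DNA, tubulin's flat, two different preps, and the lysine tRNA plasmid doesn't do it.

The tRNA is most likely boosting EGFP translation. Threonine tRNAs are scarce in 293 cells, especially Thr-UGU, so even codon-optimized EGFP can be limited by their supply. It responds despite using almost entirely ACC for threonine rather than the matching ACA. A modified wobble uridine may let Thr-UGU read ACC, though that mechanism is uncertain.

Don't normalize to EGFP, because at your top dose that would understate your target's response nearly threefold. Use total protein, or tubulin checked against it, and replicate transfections. Report EGFP as a separate outcome.

To confirm, titrate without your target plasmid, which could itself affect EGFP. Run EGFP RT-qPCR against an endogenous reference, with DNase and no-RT controls. More protein per mRNA points to translation or protein stability. A matching mRNA rise could reflect delivery or transcription, but better translation can also stabilize mRNA. A promoter-dead version of the tRNA in the same backbone will tell you whether its expression is required.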